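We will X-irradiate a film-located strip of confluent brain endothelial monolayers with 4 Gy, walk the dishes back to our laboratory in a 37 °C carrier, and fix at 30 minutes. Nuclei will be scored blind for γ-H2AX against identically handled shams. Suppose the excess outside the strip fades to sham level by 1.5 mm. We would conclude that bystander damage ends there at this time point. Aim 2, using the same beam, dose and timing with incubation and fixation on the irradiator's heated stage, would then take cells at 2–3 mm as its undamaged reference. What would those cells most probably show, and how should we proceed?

Could direct radiation reach cells at 2 to 3 mm? Some scatter will, but the beam is unchanged and film locates the strip. That should not separate the two aims. Could scoring bias or replication foci create the boundary? Blinding, confluence and matched shams make that unlikely.

So what does change? The first dishes are carried, and the second stay still. The carrier preserves temperature, but walking stirs the medium. Anything released by a narrow strip gets diluted into the whole dish, perhaps below an effective concentration. Signals passing through cell contacts would survive and could give a short gradient. Do the shams control for this? No, because they have no irradiated strip whose signal could be washed away.

How far could a signal travel on the stage? I take a small molecule diffusing at about 0.001 square millimetres per second. Over 30 minutes, its typical displacement along one axis is about 2 mm. Proteins would cover much less, but heating from below can add slow convection. The proposed reference is therefore within reach of a local plume that carrying would have dispersed.

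Does reach guarantee damage? It does not. The mediators may decay or be scavenged by the medium. Still, the 1.5 mm boundary describes transported dishes only. Any damage in the reference would be subtracted from the effect being measured.

I lean towards those cells showing a modest γ-H2AX excess over true shams. I am unsure of that outcome, but confident that they cannot yet be called undamaged. I would use separate sham dishes, incubated and fixed on the stage, as the Aim 2 reference. I would also remap the distance profile in unmoved dishes, well beyond 3 mm, before saying where bystander damage ends.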